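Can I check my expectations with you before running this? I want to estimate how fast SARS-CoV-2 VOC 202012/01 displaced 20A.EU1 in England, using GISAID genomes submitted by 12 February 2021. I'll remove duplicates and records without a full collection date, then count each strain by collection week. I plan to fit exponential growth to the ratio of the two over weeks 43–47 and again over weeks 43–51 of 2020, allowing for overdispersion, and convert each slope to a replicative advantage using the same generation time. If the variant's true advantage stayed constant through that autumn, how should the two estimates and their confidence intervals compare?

When two strains each grow exponentially, the log of their ratio follows a straight line whose slope is the difference between their growth rates. Anything that scales both counts equally in a given week, such as sequencing effort, cancels out. With a constant advantage, both windows are estimating the same slope, and using the same generation time converts it to the same advantage.

I'd briefly wonder whether the last weeks are incomplete because of submission delays. But week 51 ended on 20 December, nearly eight weeks before your cutoff, and English genomes were generally deposited within a few weeks. Missing records would also have to favour one strain increasingly over time to tilt the line. Otherwise they only cost a little precision, so that shouldn't affect your comparison.

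The two estimates should therefore agree within sampling error, with a clearly narrower interval for weeks 43–51. Going from five weekly points to nine raises the sum of squared deviations in time from 10 to 60, which alone shrinks the slope's standard error roughly 2.4-fold if the weeks are equally informative. The later weeks also contain many more variant genomes, so the gain could be larger, although overdispersion will limit it. Expect the short window to give the noisier estimate, with a wide interval that will usually contain the longer window's value. Since the fits share five weeks of data, their agreement is a consistency check and not an independent replication.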